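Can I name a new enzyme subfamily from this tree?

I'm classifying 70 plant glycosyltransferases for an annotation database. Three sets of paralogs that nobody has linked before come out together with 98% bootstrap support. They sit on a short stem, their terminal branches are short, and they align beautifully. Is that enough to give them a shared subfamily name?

Most people would delete the longest branches and rerun. However, moderately fast paralogs can still attract each other, leaving conserved ones grouped by ancestral similarity.

Rank divergence directly from the alignment by counting each protein's unique changes in columns where all but one or two sequences agree. Remove the highest scorers and recount several times, since extremes conceal moderate cases. If your three sets consistently score lowest, rate alone predicts your subfamily, whatever the bootstrap says. It could still be real, but hold the name until shared introns or indels back it.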